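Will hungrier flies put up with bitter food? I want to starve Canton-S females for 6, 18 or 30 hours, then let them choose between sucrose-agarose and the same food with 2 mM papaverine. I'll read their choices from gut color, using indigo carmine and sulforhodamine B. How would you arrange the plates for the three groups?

Give every starvation group red papaverine food (sulforhodamine B, 0.5 mg/mL) and blue plain food (indigo carmine, 0.25 mg/mL), and skip the customary dye swap. Food containing papaverine appears to make indigo carmine harder to see as time passes. On reversed plates, a hungry fly that accepted only the bitter food could therefore look unfed, hiding the very behavior you want. Fixed colors mix dye preference with food preference, so run red sucrose against blue sucrose at each starvation time to estimate the dye's share.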